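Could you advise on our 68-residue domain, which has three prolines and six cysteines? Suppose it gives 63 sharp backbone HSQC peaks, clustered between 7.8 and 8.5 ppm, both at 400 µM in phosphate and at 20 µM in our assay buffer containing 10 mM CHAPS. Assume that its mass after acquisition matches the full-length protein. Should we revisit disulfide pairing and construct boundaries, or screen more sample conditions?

Proteolysis would be most people's first thought, but the intact mass excludes it. A poor signal from concentrated material also raises the possibility of self-association, which can hide the very property being measured. In an HSQC, it makes folded domains look disordered by broadening their core peaks beyond detection.

That explanation needs missing peaks, however, and you would have 63 of the expected 64. They would also be sharp and clustered in dilute, detergent-containing solution, where a masked fold has its best chance of appearing.

Take your first option, and read the spectrum as probable disorder. Map the disulfides for scrambling, check whether the family needs a cofactor, and compare your boundaries with those of folded relatives. Then refold or reclone according to what you find.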